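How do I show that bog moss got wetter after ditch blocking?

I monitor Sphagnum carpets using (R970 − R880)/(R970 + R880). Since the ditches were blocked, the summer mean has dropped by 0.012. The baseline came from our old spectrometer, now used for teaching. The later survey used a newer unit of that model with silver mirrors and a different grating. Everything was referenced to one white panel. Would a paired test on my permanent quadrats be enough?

Best answer: A before-and-after test is the standard choice, but it would credit the restoration with any shift caused by your new optics. A white panel does not necessarily remove that shift. Just a 2% error in the band ratio moves this index by roughly 0.01, nearly your entire change. Such offsets are poorly documented, so yours could be negligible or run either way.

Borrow the old unit back and note both configurations. Trigger the two together over the same moss, from soaked hollows to dry hummocks, keeping height, field of view, panel, and smoothing identical.

For each quadrat, subtract new from old and plot the result against their average. A level scatter means you can add the average difference to the later survey. A tilted one calls for a Deming line converting new to old. Return another day to see whether corrected differences on unused quadrats center on zero. Claim rewetting only if the change exceeds calibration and sampling uncertainty together.

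Without that overlap, you need independent moisture records from both periods to support the claim.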